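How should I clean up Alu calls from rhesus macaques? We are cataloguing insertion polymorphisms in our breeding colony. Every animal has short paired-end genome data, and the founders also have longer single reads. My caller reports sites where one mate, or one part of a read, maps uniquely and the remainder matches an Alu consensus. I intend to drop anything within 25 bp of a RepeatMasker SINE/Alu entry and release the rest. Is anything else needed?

Yes. Replace that filter with two masks.

First, extract the entries named 7SLRNA from your macaque annotation, extend them 200 bp each way, and discard every Alu candidate inside. Alu evolved from 7SL RNA, so reads from 7SL genes and pseudogenes can match your consensus. Their repeat class is srpRNA, which your selection skips.

Second, extend all reference Alus by one fragment length each way, starting with an upper percentile from your libraries. Unusually long but ordinary fragments reaching into an existing Alu can suggest an insertion hundreds of bases away, far outside 25 bp. Use this mask only on calls supported solely by pairs, and require pair calls to have two or more fragments on each side.

Uniquely anchored long split reads locate a junction regardless of fragment size, so exempt those calls from the second mask or you will lose real insertions. Leave unrelated repeats alone.

Neither width is a proven optimum. For each evidence type, plot call density against distance to each annotation and see where the excess ends. Then check random survivors by PCR.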